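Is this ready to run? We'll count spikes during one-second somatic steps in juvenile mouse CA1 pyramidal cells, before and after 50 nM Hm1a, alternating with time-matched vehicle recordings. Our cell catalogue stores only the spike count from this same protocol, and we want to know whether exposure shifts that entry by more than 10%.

Drift from whole-cell dialysis is the obvious objection, but the vehicle group accounts for it. More interesting is that your stimulus skips the normal input route, which can conceal changes along that route. Hm1a can spare step counts while raising synaptically evoked firing in pyramidal cells and oriens interneurons, probably through dendritic amplification. Detecting responsiveness therefore calls for a fixed synaptic stimulus starting at 50% spike probability.

That gap misleads only when the count stands in for responsiveness generally. Your catalogue holds nothing but the count, so even a large synaptic effect couldn't make your answer wrong. Run the steps as planned, and compare the confidence interval for the vehicle-corrected change with your 10% margin.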